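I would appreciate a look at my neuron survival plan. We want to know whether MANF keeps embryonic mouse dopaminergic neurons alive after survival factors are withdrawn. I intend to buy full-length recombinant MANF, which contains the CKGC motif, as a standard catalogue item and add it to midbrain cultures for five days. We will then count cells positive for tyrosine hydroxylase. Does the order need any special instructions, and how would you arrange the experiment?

The catalogue protein is the right thing to buy, with no special instructions.

Those are needed when CKGC is made as a separate four-residue peptide. Acetylated at one end, amidated at the other and pretreated with DTT, that peptide protects a human T-cell line against Fas. Left uncapped, as a sequence-only order usually is, it has been described as severely damaging to cells. Its users should therefore request both caps, check the certificate, and try any uncapped stock by itself first.

You are using full-length MANF. Its motif is joined to neighbouring residues on both sides, and there is no synthetic tetrapeptide in your experiment. A normal survival assay will do:

1. Check the datasheet for species, purity, endotoxin and formulation.

2. Reconstitute the protein as the supplier directs, and freeze single-use aliquots in low-binding tubes.

3. Plate the neurons at a uniform density, and spread the treatments across the plate so that edge effects do not favour one group. Fix a few wells at the start for a baseline count.

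4. At withdrawal, add a dilution series of MANF around the range recommended for the protein. Micromolar doses used for the short peptide are no guide to this.

5. Include deprived wells given only the protein's buffer, with any carrier matched, and positive control wells given GDNF. Change the medium on the same schedule in every group.

6. After five days, fix the cultures, stain for tyrosine hydroxylase, and count with the treatment labels hidden.

7. Express survival relative to baseline and compare each dose with buffer alone. Repeat with independent culture preparations, treating each preparation as one biological replicate.

Place the standard order and start the dose series with your next dissection.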